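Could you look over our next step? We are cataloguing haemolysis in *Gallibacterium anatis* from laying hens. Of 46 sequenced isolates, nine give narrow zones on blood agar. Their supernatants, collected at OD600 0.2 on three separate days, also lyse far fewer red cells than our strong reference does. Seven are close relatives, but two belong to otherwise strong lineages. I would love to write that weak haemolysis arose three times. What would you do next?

Regrow those two, plus one of the seven, and harvest at 0.2 and at a higher density chosen from growth curves, with matched strong and weak controls. They may just become active later, which repeated early harvests cannot reveal. This happens in *Brachyspira hyodysenteriae*, though I cannot say whether it does in your species. If either reaches the reference, record it as strong and density dependent. If it remains clearly lower at both harvests, keep it as weak, whatever its lineage. Then check the other six before finalising their labels.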